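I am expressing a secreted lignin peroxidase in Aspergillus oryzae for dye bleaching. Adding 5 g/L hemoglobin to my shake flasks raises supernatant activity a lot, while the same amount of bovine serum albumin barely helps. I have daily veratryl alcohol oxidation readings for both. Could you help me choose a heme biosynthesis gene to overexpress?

First test heme-free proteins, because albumin alone can wrongly suggest heme limitation. For manganese peroxidase in Aspergillus niger, even without the protease regulator prtT, soy or milk can match hemoglobin, while albumin helps little and hemin may do nothing. Reports vary, so check your host.

Compare 5 g/L soy protein and 7.5 g/L skim milk, both autoclaved, with dose-matched filtered hemoglobin and no supplement, sampling daily for four days. If either matches hemoglobin, added heme is unnecessary. Pursue heme genes only if fresh hemin helps, alone or on top of protein.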